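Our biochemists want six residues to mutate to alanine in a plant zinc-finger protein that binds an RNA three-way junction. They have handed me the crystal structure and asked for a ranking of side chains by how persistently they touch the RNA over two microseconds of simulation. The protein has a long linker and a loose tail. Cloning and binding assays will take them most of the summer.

My ranking will rest on occupancy, the number of frames containing a contact divided by the total. If the model pulls the complex apart, I will discard important residues, so the water needs deciding first.

Fixed charges tend to overstabilize electrostatic contacts, which makes cheap polarizable O3P appealing. With ff19SB/OL3, though, it can disorganize a protein within hundreds of nanoseconds, starting in places like my linker, tail and zinc sites. I will stay with fixed charges. Even OPC can hold for 500 ns and later disrupt an interface or an intricate fold, so I need a second setup.

1. I will list the starting interface contacts, junction tertiary contacts and zinc distances.
2. I will prepare ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E, each with matching ions, 0.15 M salt and at least 10 Å padding. The zinc gets bonded so it cannot escape.
3. After minimizing, I will restrain all solute atoms, then heavy atoms, then the backbone, then nothing.
4. Each setup gets four 500 ns replicas before extension, with my listed contacts followed throughout.
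5. I will plot protein and RNA RMSD separately. A high, broad protein distribution is a warning, while a narrow, shifted one may be relaxation. Residue fluctuations, metal distances, principal component loadings and the frames themselves will show whether anything is unraveling.
6. I will count hydrogen bonds under both strict (below 3.0 Å, above 135°) and loose (below 3.5 Å, above 120°) criteria, comparing like with like, since the definition alone can double a count.
7. I will rank residues within each setup and favor those that score highly in both.

Contacts lost only in OPC get flagged as model-dependent. Evidence for that failure is limited, and the tighter SPC/E interface is not necessarily correct, so the binding assays will have the last word.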